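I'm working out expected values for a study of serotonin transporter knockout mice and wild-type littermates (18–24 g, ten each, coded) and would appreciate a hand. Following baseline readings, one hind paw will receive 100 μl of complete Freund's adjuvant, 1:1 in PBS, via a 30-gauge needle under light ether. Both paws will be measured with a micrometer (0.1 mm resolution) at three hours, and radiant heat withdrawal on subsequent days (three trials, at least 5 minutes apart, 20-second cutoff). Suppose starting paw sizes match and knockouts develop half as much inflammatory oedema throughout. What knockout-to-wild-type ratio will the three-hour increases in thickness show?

I'll start with what the micrometer measures, which is the paw plus inflammatory fluid plus whatever injected material remains. A hind paw in a mouse this size has a volume of very roughly 150 μl, and a usual adjuvant injection is about 20 μl. Putting in 100 μl will distend it enormously before any inflammation develops. Some will leak or spread and some PBS will be absorbed, but an oily adjuvant emulsion forms a depot, so much of it will still be there at three hours, equally in both genotypes.

If I call that passive increase V and the wild-type oedema E, the measured ratio is (V + 0.5E)/(V + E). To keep it below 0.6, V would have to be less than a quarter of E, which seems implausible with this volume so early. With rough values of 1–1.5 mm for V and 0.5–1 mm for E, I get about 0.75–0.9. Subtracting baseline or the opposite paw won't remove V, since neither contains the injection.

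I also wonder about the needle and ether, but a 30-gauge puncture and brief anaesthesia should contribute little beside that depot. The heat trials come on later days, so they cannot affect this reading.

I would therefore expect a ratio of roughly 0.8, possibly nearer 0.9, rather than 0.5, even though the knockouts truly have half the oedema. The exact value depends on how much injectate remains, and the difference may span only a few micrometer divisions. To recover something near 0.5, I would reduce the injection to 10–20 μl, which is also much kinder to the mice, and estimate the remaining passive increase using an immediate post-injection reading and volume-matched vehicle controls, bearing in mind that mineral oil causes some inflammation itself.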